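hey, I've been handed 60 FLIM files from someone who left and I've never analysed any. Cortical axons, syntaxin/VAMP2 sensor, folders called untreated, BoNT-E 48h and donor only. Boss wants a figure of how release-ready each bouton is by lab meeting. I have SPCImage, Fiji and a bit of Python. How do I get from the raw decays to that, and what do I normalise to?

Fit the fraction of donors undergoing FRET, then subtract the adjacent shaft's value from each untreated bouton. With N-terminal tags (check yours), this removes post-fusion cis complexes, which spread evenly along the axon, and estimates pre-fusion trans complexes. Donor only defines zero. Don't subtract or divide by BoNT/E: syntaxin and VAMP2 stay associated in silenced boutons, probably as binary complexes, so you'd erase the signal you want.

In SPCImage, enable incomplete decay and start with donor only, using that session's measured instrument response if available. Fit one exponential to get the unquenched lifetime. Then fit pooled, bright untreated boutons with two exponentials, fixing the long lifetime to that value, to find the short one. Fix both and batch process all three folders, binning to at least 1,000 photons per decay. Check that residuals are flat and donor only reads near zero.

Export the amplitudes and intensity images. In Fiji, outline boutons and neighbouring bouton-free shaft on intensity alone, then measure a1/(a1+a2), where a1 is the short component's amplitude. Subtract in Python. This ratio needs no brightness normalisation, but rises with acceptor expression, so compare similarly expressing cells, matching by culture where possible.

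Show bound fraction maps on one colour scale beside bouton, shaft and difference values, with cell means overlaid for statistics. Plot BoNT/E separately, where near-zero shafts suggest the toxin worked. If the fits are unstable, show mean lifetime instead.

Label it "estimated trans-SNARE assembly". It is only a proxy for release readiness in untreated boutons, and doesn't indicate readiness in silenced ones. Try one file per folder before batching.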